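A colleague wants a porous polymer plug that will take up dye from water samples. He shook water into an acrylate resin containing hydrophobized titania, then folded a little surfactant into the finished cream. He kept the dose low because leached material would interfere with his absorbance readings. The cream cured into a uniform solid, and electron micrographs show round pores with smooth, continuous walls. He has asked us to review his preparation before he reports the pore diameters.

Those continuous walls matter more than the diameters, because dye solution cannot flow into sealed pores. By the time his surfactant arrived, every droplet had a titania shell, which probably kept most of it out. Raising the dose might open the pores but would increase leaching, and premixing it with the titania could stop a stable emulsion from forming.

He should keep the dose and introduce it while a third of the water is still waiting. After dispersing particles and initiator in the resin, he should shake in two of three water portions, using 25-second bursts. Next comes the surfactant, thinned with an equal mass of monomer from the recipe. He then shakes in the remaining water, which is thought to supply new interface for the surfactant, and cures. Shaking should stay, since a centrifugal mixer may fail with particles.

Success with this sequence varies between laboratories, and titania may behave differently. He can find out by running all three timings at the same dose and examining fractured plugs for openings between pores.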